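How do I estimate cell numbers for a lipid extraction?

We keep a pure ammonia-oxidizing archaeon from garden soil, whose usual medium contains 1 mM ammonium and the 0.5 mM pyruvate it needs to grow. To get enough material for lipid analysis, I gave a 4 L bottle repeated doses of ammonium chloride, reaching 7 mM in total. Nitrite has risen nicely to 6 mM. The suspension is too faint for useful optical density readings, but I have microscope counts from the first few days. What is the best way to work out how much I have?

Most people would multiply today's nitrite by the cells formed per unit of nitrite in the first few days. In your bottle, that could greatly overstate the harvest, because you increased ammonium sevenfold without increasing pyruvate.

Archaea of this kind fix CO2, but they consume pyruvate as a defense against their own peroxide. The more ammonia they oxidize, the more they need. In *Nitrososphaera viennensis*, a shortage can halt growth while oxidation carries on, so a good nitrite curve offers little reassurance.

1. Count the cells today and measure nitrite in the same sample.
2. Calculate your early yield by dividing the gain in cells by the gain in nitrite. If today's count falls well below what that yield predicts, discard the prediction.
3. Bring the total pyruvate supplied to at least half the total ammonium supplied. This is the step that matters most. Your 7 mM requires 3.5 mM, so add 3 mM, which is 12 mL of sterile 1 M stock for 4 L. Include 0.5 mol per mole of ammonium in later doses.
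4. Look for bacterial contaminants, since extra pyruvate favors them.
5. Count again over the following days, with ammonium still available, to confirm that growth resumes. Fluorometric measurement of extracted DNA is a quicker substitute once you have calibrated it against qPCR.
6. Calculate the harvest volume as cells required ÷ (measured density × fraction recovered). If you cannot get a fresh count, use your last measured density.

The ratio is a working recipe from limited experience with *N. viennensis*, and the true minimum is unknown. Your isolate may differ, particularly if it has catalase. You can check by splitting off two portions before step 3, giving both the same ammonium, supplementing only one with pyruvate, and following their counts.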